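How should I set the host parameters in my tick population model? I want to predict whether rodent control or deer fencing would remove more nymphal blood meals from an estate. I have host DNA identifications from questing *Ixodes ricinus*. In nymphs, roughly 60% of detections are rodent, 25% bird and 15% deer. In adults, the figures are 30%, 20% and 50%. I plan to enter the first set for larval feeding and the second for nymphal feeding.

The first set estimates larval feeding, but the second mixes two stages. Larval host DNA can last through both molts and appear in adults about as often as nymphal host DNA. Even single-host adults may be showing the older meal, and two-host adults may be showing both. Your model could therefore credit rodent control with removing nymphal meals that rodents never supplied.

Treat the adult detections as stage unresolved, and run the model over a range of nymphal shares given by (A − fL)/(1 − f). A is the host's share in adults, L its share in nymphs, and f the larval fraction of adult detections. This assumes comparable cohorts and detectability.

Your rodent share becomes negative above f = 0.5, so sweep from 0 to 0.5. Rodents fall from 30% to zero, while deer rise from 50% to 85%. Deer lead throughout, but you cannot claim that rodents feed a substantial share of nymphs.

Evidence on carryover is limited and inconsistent between laboratories, so check your inputs against nymphs collected from local animals.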